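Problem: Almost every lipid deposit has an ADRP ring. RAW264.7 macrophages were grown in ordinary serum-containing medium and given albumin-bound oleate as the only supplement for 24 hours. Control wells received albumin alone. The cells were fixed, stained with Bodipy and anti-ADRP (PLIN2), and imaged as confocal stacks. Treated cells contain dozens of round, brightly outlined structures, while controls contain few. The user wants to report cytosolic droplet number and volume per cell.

Count the ADRP-ringed, Bodipy-positive structures as cytosolic droplets, and quantify them as usual.

Such rings can mislead when macrophages receive cholesteryl hemisuccinate-enriched LDL, and similar caution is sensible with other cargo that may impair lysosomal processing. ADRP can then surround lipid that appears to be trapped in endolysosomes, so each ringed structure needs testing for a LAMP-2 boundary. Evidence for that effect is narrow and varies between laboratories, so anyone using such cargo should check it with a co-stain in their own cells.

These cells received only oleate on albumin. The fatty acid needs no lysosomal hydrolysis before it is esterified at the endoplasmic reticulum and packaged into droplets, and nothing was added to stall the lysosomes. Abundant ADRP rings are the expected result.

1. Confirm that treated and control cells look healthy and were imaged with identical settings, without saturated pixels.
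2. Use a sample lacking primary antibody to establish the ADRP background, and check for Bodipy bleed-through into that channel.
3. Outline each cell, and segment its Bodipy objects in three dimensions with one threshold for all conditions. Split touching objects so that clusters are not counted as single large droplets.
4. Inspect the central slice of each object, and accept it as a droplet when ADRP surrounds the Bodipy core. List objects too small to show a ring separately.
5. Record droplet number and summed droplet volume for each cell. If you want the droplet share of the stained lipid, divide that sum by the cell's total Bodipy volume.
6. Average the cells within each independent experiment, and compare oleate with albumin alone across those experiments.

Report the structures as cytosolic lipid droplets. This loading does not call for an additional lysosomal stain, electron microscopy or a chase.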